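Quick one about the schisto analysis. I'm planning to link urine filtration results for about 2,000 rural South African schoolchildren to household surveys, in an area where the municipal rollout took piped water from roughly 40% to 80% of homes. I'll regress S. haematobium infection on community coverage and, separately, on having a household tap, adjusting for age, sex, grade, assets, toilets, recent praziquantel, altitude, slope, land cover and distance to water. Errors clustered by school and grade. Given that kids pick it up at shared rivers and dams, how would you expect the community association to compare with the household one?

I'd expect both associations to be protective, with the community one clearly stronger when you compare low with high coverage.

A household tap removes some of a child's reasons to visit the river, such as fetching water and washing, but that child may still swim there with friends. The risk from each visit depends on how many snails are infected, which depends on everyone else's behaviour. High coverage reduces contact across the neighbourhood, so fewer eggs reach the water and even children without taps benefit. Community coverage captures both effects, while household status mainly captures the first, blurred further by people sharing neighbours' taps.

The rollout wasn't random, so I did wonder whether better-served places might simply have been safer already. However, the obvious routes are wealth, sanitation, terrain, proximity to water and treatment, and you adjust for all of those. A remaining factor would need to be strongly related to both coverage and infection independently of them, and any such advantage would partly carry into the household estimate too. It could shift the effect sizes, but I wouldn't expect it to reverse their order.

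Present the community odds ratio over a realistic contrast, such as 40% versus 80% coverage, because a per-percentage-point estimate will look misleadingly small beside a yes-or-no tap variable. Since your models are separate, expect the household estimate to include some of the community benefit, as homes with taps tend to have neighbours with taps.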